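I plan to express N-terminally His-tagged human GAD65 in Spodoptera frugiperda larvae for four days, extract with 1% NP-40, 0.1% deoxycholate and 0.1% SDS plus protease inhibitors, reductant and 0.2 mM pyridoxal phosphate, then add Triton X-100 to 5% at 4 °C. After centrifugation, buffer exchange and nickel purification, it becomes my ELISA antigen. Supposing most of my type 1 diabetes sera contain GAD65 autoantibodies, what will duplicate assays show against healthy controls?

Diabetes autoantibodies mostly recognise folded GAD65, so I'm asking what each step does to its shape. Insect cells can fold this protein, and it needs no glycosylation. The tag sits at the N terminus, away from the main middle and C-terminal epitopes. Protease inhibitors limit attack by larval gut enzymes, reductant protects cysteines and discourages browning, and pyridoxal phosphate stabilises the enzyme.

Could the detergents unfold it? SDS alone might, but here it is outweighed tenfold by NP-40 and largely held in mixed micelles with deoxycholate. Cold Triton dilutes it further within those micelles. Most of the antigen would have to unfold to erase the signal, which seems unlikely.

Triton could also linger and compete for the plate, because its micelles survive many buffer exchanges. However, washing the protein while it is bound to nickel should remove the bulk. The exchange also lowers reductant that might harm the resin, and I'd remove imidazole afterwards and keep the cofactor present.

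That leaves the polystyrene. Direct adsorption can distort GAD65 enough to lose weaker sera in a simple indirect assay. That is a choice of assay format, and I'd use bridging with biotinylated GAD65 or antibody capture.

With that format, I expect most antibody-positive diabetes sera to read clearly above healthy controls, with closely agreeing duplicates and a wide spread between patients. Controls should cluster near background, with some low-titre and antibody-negative patients overlapping them. I'd set the cutoff from the controls and confirm specificity by competition with excess soluble GAD65.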